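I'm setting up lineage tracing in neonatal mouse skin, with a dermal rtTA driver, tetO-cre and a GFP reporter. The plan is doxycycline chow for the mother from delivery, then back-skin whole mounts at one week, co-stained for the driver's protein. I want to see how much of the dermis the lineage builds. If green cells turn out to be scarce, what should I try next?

Best answer. First separate a small population from a poorly reached one. Wherever labelling is partial, the unlabelled members keep working invisibly, and the group seems minor. In recently damaged mouse hearts, a fibroblast activation reporter overlooks most cells that antibody staining finds, probably because it turns on late.

Your co-stain allows that comparison. Many driver-positive cells without GFP would point to missed induction, meaning that you'd be underrating the lineage. I would suspect delivery, as your pups take in only milk, which probably carries insufficient drug. One laboratory reports much poorer labelling with chow alone in newborn lung, without figures, so skin needs its own test.

In the next litter, inject the pups with doxycycline at birth, 100 mg/kg intraperitoneally, and leave the mother on 625 mg/kg chow until collection. Don't substitute injecting her, which still relies on milk. Include chow-only and undosed litters of the same genotype. If delivery was limiting, injection should raise the fraction of driver-positive cells that are green, and you should adopt it for the tracing.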